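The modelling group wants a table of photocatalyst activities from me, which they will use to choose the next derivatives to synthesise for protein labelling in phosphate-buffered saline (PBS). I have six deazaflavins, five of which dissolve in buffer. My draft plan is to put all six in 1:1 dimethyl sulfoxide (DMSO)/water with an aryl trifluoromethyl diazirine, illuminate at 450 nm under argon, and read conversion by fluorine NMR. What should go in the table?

Each conversion comes from a catalyst working in a particular solvent, yet the model will credit it all to structure. One deazaflavin finishes activating this kind of diazirine in about five minutes in PBS, but leaves a little after fifteen in 1:1 DMSO/water. Whether its relatives share that penalty is unsettled. If mine suffer unevenly, I could send the synthesis in the wrong direction.

So I will measure the five soluble ones in buffer. Each vial gets 1 mL of PBS at pH 7.4 and 10 µL each of 10 mM diazirine and 1 mM catalyst in DMSO, leaving about 2% DMSO. After sealing and sparging with argon for 10 minutes, I will illuminate for 1, 2, 5 or 15 minutes, since finished reactions hide differences. Conversion is one minus the ratio of illuminated to dark diazirine signal, each normalised to an internal standard.

The sixth catalyst can run separately in DMSO/water, but that cannot rank it for aqueous use. The modellers will get the PBS time courses.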